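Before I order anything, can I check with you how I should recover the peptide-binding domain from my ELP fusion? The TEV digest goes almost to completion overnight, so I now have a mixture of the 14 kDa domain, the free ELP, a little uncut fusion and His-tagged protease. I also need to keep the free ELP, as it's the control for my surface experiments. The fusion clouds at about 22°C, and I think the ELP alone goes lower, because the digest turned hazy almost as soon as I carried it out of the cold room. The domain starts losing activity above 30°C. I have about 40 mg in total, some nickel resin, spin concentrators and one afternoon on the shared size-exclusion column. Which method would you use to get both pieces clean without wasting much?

I'd use nickel to remove the protease, one gentle hot spin to separate the ELP, and size exclusion to polish the domain. You shouldn't need to order anything.

Pass the digest over about 1 ml of nickel resin in the cold room with 20 mM imidazole, first removing any EDTA or DTT above 1 mM. Keep the flow-through and wash. This assumes only the protease is His-tagged, so elute and check anything bound.

Warm the pool to 25°C for ten minutes and spin at about 15,000 g for 15 minutes in a rotor at 25°C. If clouding is weak, add NaCl to 0.5 to 1 M, testing domain activity on an aliquot first. Free ELP and uncut fusion will pellet. Concentrate the supernatant cold on a 3 kDa membrane and run it on the column, ideally Superdex 75 or similar, loading under 2 to 4% of its volume.

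The catch is that uncut fusion in your ELP could give the control binding activity. Redissolve the pellet in cold buffer, digest again overnight at 4°C with fresh TEV, then repeat the nickel and hot spin. Check it on an overloaded gel and in your binding assay. If fusion persists, deplete it on immobilised target peptide, or express the ELP alone for a guaranteed domain-free control.

Since your free ELP clouds so readily, some may be aggregating even at 4°C, and long cold spins could pellet more of it. If you clarify the digest or redissolved ELP, start with 2 minutes in a prechilled rotor and check the pellet on a gel before discarding it.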